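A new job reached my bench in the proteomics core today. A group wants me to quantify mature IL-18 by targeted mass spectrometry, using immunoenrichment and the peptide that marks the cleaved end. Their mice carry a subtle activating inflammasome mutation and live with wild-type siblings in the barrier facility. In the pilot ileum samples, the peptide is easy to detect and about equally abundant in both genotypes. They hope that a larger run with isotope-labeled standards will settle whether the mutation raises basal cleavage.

What catches my attention is how much cleaved peptide the wild types have. That is probably real IL-18, induced by their gut bacteria, and the mutants receive the same stimulus. A slightly overactive sensor may add little on top. Labeled standards will improve my precision, but they cannot remove a biological background, and neither can sibling matching.

The biggest gain will come from raising the animals germ-free. Wild-type IL-18 should then nearly vanish, leaving any cleavage that the mutation drives by itself in plain view. I will propose this plan.

1. We measure serum IL-18 now, since a difference can appear there in barrier mice and would help justify several months of waiting.
2. A gnotobiotic unit transfers heterozygous embryos into germ-free mothers and intercrosses the offspring. The mice stay in isolators until collection, with sterility checked by culture and 16S PCR.
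3. We use homozygous mutants and wild types from both isolator and barrier housing, matched for age and sex, with numbers based on pilot variance.
4. We take serum and snap-freeze whole ileum and colon after flushing and weighing. Epithelial preparations might give me only precursor.
5. I process all four groups together, randomize the injections, and normalize to input protein. Blots with one mouse per lane should confirm any increase at 18 kDa, separately from the 24 kDa precursor.
6. For each segment, I fit genotype, housing and their interaction. The interaction is the mutant excess in germ-free mice minus the mutant excess in barrier mice.

I should tell them that this expectation rests on little evidence. We will check it by seeing whether wild-type levels collapse and the interaction is positive. The barrier groups must stay, because their mutation might need microbial ligands to act. If they suggest antibiotics, I will explain that depletion is partial and unproven for this purpose. Meanwhile, my pilot report will say that the question remains open.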